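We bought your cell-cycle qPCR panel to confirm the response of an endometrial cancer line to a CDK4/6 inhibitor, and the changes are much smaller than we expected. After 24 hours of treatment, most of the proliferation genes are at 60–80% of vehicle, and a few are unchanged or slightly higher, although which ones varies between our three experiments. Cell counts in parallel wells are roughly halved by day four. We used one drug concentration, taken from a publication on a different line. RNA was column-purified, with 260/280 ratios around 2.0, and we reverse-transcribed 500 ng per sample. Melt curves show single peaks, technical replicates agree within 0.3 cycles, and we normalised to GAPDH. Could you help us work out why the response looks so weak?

Most likely the panel is right and the cells are only partly inhibited. Halving the count by day four means just one lost doubling, which, if controls double every 24 to 36 hours, fits transcripts at 60 to 80%. Those changes are under one cycle, so some genes will drift across baseline between experiments. Your technical checks look fine.

I would suspect the borrowed concentration first. Run 10 nM to 3 µM from fresh stock for 24 hours, measuring phospho-RB (Ser807/811), total RB and EdU incorporation, with a sensitive line such as MCF-7 alongside. If higher doses abolish EdU uptake, repeat the panel at the lowest such dose, where E2F targets should fall severalfold. If you were already using several micromolar, check DNA content too. Some of these inhibitors may reach CDK1 or CDK2 there and hold cells in G2/M, which could keep genes such as CCNB1 high. In that case, try the panel at a lower dose that gives G1 arrest.

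If the response plateaus while MCF-7 arrests, your line is probably partly resistant. Blot for cyclin E1 and p16: high cyclin E1 suggests CDK2 bypass, while absent RB with high p16 suggests your growth effect is off-target. Sampling at 12, 24 and 48 hours will distinguish early rebound from a slow response. Keep vehicle wells below about 70% confluence, since crowded controls lower these genes themselves and shrink the difference.

Normalisation is a less likely contributor, but you can check it today by comparing raw GAPDH Cq values. If they are consistently half a cycle or more later with drug, GAPDH is masking some of the response, and you should use two validated references, trying TBP and PUM1.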